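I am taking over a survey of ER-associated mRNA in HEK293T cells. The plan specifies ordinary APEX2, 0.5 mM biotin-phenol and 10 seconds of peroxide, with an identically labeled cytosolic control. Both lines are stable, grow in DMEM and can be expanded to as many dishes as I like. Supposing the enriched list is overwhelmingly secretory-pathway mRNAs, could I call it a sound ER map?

The probe dose is a hand-me-down from work on another target, and such doses can capture too little of the new one. For RNA, this one does limit recovery. With scarce cells I would use 5 mM biotin-aniline, which gives more without the off-target capture of 5 mM biotin-phenol.

But low recovery per cell spoils a survey when it leaves too little to sequence, and I can grow whatever I need. Moreover, at the ER in these cells, the planned conditions are just as specific as the higher-yield method and cover slightly more transcripts.

So yes, that result would support a sound map, though not an exhaustive one. I'll keep 0.5 mM biotin-phenol, set the cutoff against the cytosolic control by ROC analysis of known positives and negatives, and confirm new hits by single-molecule FISH as usual.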